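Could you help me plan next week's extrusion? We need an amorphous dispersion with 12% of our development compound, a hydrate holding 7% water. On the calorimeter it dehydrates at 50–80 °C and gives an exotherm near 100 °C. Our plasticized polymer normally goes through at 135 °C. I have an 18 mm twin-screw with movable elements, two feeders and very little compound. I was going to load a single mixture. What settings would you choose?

Give the hydrate its own downstream feeder, so that it lands in premelted, cooled carrier just before a 90° kneading block. Your exotherm hints that dehydration creates a fleeting disordered form. In a single mixture, that form could recrystallize before the polymer became fluid.

Begin without drug. Melt the carrier at 135 °C over two kneading blocks, and set the addition port and everything beyond it near 70 °C. Verify the actual melt temperature, and adjust plasticizer until viscosity is around 1,000–10,000 Pa·s and torque is acceptable.

Then start the compound, using the lot you scanned and protecting it from drying. For 6 g/min on a dry basis, feed 5.28 g/min of carrier and 6 × 0.12 / 0.93 = 0.77 g/min of hydrate. Use 200 rpm, with long-pitch elements after the last kneader and about a minute of drug residence.

Success with your compound is unproven, so save enough for a matching anhydrous run and examine both by polarized microscopy. Should crystals survive, strengthen the mixing or cut the loading before heating further.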